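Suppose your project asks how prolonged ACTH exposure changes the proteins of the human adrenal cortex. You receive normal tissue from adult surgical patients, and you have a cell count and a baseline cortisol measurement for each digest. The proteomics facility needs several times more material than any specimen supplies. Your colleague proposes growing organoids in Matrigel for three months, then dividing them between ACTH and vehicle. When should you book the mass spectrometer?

Your booking depends on having cells, and that plan puts most of them at risk. We use Matrigel for gut organoids because one stem cell can sit in the gel and build an entire structure. Adult adrenal cells have much less capacity to divide. They make organoids by coming together, and a gel probably gets in their way. They tend to grow adherently there, and most are lost when you passage.

So use low-adhesion 24-well plates, put about 30,000 cells in each well in organoid medium alone, and let them assemble. Change the medium every three days without discarding the floating clusters. At every passage, divide the number recovered by the number seeded, and use that to forecast each donor's harvest.

Now choose a date that lets you treat and collect by passage three. Organoids may look fine at three months, long after useful expansion has ended. If you need more protein, begin with more wells. The evidence here is narrow, and another matrix might work, but test its recovery after passaging on cells you can spare.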